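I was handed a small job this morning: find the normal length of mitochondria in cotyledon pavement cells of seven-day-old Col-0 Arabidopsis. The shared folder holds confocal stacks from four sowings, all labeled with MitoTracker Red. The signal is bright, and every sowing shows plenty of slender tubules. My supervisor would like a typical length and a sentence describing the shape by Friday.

My first impulse was to trust four matching sowings, but that was a mistake. They all received the same dye, and it can make Arabidopsis mitochondria appear bigger and more drawn out than protein labels do. I cannot call those tubules normal yet.

What I need most is a stable matrix-GFP line, imaged without stain at the same age, in the same cells and after the same lighting. I will find each seedling's median and average those for the baseline. An outer membrane marker will help me check that the reporter is not shaping the answer.

The dye effect is thinly documented, so I cannot guess its size here. I will stain half a batch of reporter seedlings and handle the rest identically with solvent alone. Measuring GFP in both, I will compute 100 × (stained / mock − 1) and an interval across seedlings. A neat red and green overlay would not suffice, since a lengthened organelle is long in both colors.

If Friday comes first, I will write "length after staining, possibly above native length."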